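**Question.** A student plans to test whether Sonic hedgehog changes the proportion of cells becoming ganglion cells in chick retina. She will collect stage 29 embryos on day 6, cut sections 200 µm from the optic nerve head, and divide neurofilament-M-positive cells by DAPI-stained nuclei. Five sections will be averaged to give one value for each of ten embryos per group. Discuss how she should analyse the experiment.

**Model answer.** Pseudoreplication is the obvious concern, but it does not arise, since each embryo contributes one value.

The weaker point is that carrying a protein is equated with belonging to a class. A marker is only known to be exclusive among the cells and stages examined. Elsewhere it may admit other populations, whose behaviour is then attributed to the intended one. In mouse marrow cultures, for instance, the usual dendritic cell markers can include precursors, whose heavy antigen uptake makes dendritic cells look hungrier than they are.

Her numerator similarly includes immature cells with other destinies. It will be too large, by an unmeasured but probably substantial amount, and any shift in overall neuron production could be reported as altered ganglion cell fate. No statistical test can separate the two.

She must therefore redefine the numerator first. Neurofilament-M, like RA4, transiently marks precursors of every neuronal class in this tissue, and a migrating profile or vitreal location does not establish identity. She should stain for Islet1 and Prox1 and score Islet1-positive, Prox1-negative nuclei in thin confocal planes. Because cholinergic amacrine cells with that same profile are appearing on day 6, she should also reject cells containing choline acetyltransferase. She can then divide by total nuclei and compare the ten values per group.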